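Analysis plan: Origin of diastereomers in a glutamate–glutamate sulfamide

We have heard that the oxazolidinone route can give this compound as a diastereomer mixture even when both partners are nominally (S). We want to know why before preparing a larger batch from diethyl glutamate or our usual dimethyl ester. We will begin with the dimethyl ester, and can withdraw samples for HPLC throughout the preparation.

Epimerization in hot base is one possible cause, but the starting ester, oxazolidinone preparation or deprotection could also be responsible. We will check the ester's enantiopurity and confirm resolution by spiking in an (R,S) reference. We will then measure the epimer fraction early and late in heating, and after deprotection. A rise implicates that step, while a constant fraction points further back. If enantiopure ester gives a mixture, we will run the complete sulfamoyl chloride route alongside, with base-free activation, brief, mild coupling and room-temperature hydrolysis, and choose by the measured ratios.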